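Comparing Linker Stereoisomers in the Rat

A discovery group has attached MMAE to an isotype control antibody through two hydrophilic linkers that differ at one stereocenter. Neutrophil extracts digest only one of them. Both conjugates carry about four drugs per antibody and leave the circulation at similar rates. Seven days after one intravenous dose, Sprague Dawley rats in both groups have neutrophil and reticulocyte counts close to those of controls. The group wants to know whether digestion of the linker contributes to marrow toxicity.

Blood counts in the first week arise largely, it seems, from nonspecific uptake of conjugate, which increases with hydrophobicity. Two hydrophilic isomers therefore tend to look alike at this stage. Damage related to cleavage appears to accumulate slowly, and a single dose can return a false negative.

The remedy is to dose for longer before considering a higher dose. Groups of five or six rats receive vehicle or 10 mg/kg of either conjugate intravenously on days 1, 8, 15 and 22. Neutrophils and reticulocytes are counted predose on days 8 and 22, and again on day 28 or 29, with the late contrast between conjugates designated as primary. Myeloid and erythroid cellularity are graded in sternum and femur on day 29.

Early agreement followed by a deficit in the cleavable group, confirmed in sections, supports cumulative injury from cleavage. It does not identify the protease or where it acts. The schedule has slender support and the minimum number of doses is unknown, so investigators should retain the early sample to verify the time course.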